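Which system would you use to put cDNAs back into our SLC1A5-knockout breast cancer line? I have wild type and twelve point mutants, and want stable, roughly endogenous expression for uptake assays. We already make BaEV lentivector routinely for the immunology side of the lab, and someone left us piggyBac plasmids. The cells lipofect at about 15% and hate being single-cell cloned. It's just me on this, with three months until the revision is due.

I'd use your lentiviral system with VSV-G in place of BaEV. SLC1A5 encodes ASCT2, BaEV's main receptor, so your knockout will probably barely transduce, whereas VSV-G doesn't need it. Don't count on BaEV's other listed receptor, ASCT1, as the human form admits so little vector that a few times the usual dose is unlikely to help.

Put the cDNAs behind a modest promoter such as PGK, with IRES-linked puromycin resistance. If the line still expresses Cas9 and guide, silently mutate the guide site before making the mutants. Ordering the constructs synthesised could save you weeks.

Pilot wild type first, comparing it with parental cells by western blot, and try a weaker or doxycycline-inducible promoter if it overshoots. Then make all thirteen plus empty vector in six-well plates, using the supernatant unconcentrated. Aim for 20 to 30% transduction, which gives mostly single copies, and keep selected pools, so there's no cloning. Allow about six weeks, ideally with two independent pools each.

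PiggyBac is a good fallback, and the better choice if VSV-G needs a slow biosafety amendment. Your 15% lipofection is enough with selection. Start at about 3:1 transposon to transposase and allow two weeks for unintegrated plasmid to clear, though copy number will vary more.

Measure surface ASCT2 for each mutant, by flow or biotinylation, so you can tell poor trafficking from poor transport. Include parental and empty-vector cells in every uptake assay, since other transporters also carry glutamine.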